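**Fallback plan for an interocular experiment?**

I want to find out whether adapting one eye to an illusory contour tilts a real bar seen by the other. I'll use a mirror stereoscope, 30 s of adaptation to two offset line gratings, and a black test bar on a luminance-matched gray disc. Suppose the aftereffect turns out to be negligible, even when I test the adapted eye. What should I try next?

**Best answer**

Before lengthening adaptation, notice that your two displays differ in their backdrop as well as their target. An aftereffect carries over less well to an unfamiliar backdrop, and equating luminance doesn't prevent that. One possible explanation is that the visual system adapts to a feature together with its surroundings.

In both of your eye conditions, observers go from a lined disc to an empty one. That could suppress both measurements, leading you to decide that illusory and real contours share no mechanism and to abandon a workable experiment.

So try a lined test disc next, since transfer that is nearly absent on gray can be reliable among lines like the inducers. Keep their orientation, width, spacing and luminance, as well as the disc's size and field luminance. Make them continuous so that no illusory contour survives, put them halfway between the adapting lines, and overlay the black bar.

Begin with the adapted eye, comparing this display against gray and short orthogonal lines at equal mean luminance. Each needs its own unadapted baseline. If mismatch was the obstacle, the matched display should give the largest shift, though still a modest one. Then test the other eye on that display, with fresh baselines.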